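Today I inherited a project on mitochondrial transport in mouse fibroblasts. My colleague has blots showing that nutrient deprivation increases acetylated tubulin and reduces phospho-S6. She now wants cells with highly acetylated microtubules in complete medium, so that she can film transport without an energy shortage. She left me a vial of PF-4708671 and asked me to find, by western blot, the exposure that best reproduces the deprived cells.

I should first compare what each treatment does to the amount, activity, phosphorylation and location of S6K1. Both leave the protein present and inactive. However, deprivation strips phosphate from Thr389, while this compound makes it accumulate, possibly sending the kinase into the nucleus. If acetylation relies on dephosphorylated S6K1 in the cytoplasm, I would be shrinking the very pool she needs. My expectation is thus less acetylation, with stronger or longer exposure making matters worse.

That expectation is borrowed from thin evidence in human cancer cells, so I need to test it in ours. I will titrate the compound for three hours and sample several times at 10 µM, alongside solvent controls and deprived cells. My readout will be (acetylated/total tubulin with drug) ÷ (acetylated/total tubulin with solvent), which I expect to be below one.

I also need phospho-S6 and phospho-Thr389, each against its total protein. A darker Thr389 band will not mean a bad vial, provided phospho-S6 fades. Meanwhile, I will tell her to postpone filming and consider an HDAC6 inhibitor for raising acetylation directly.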